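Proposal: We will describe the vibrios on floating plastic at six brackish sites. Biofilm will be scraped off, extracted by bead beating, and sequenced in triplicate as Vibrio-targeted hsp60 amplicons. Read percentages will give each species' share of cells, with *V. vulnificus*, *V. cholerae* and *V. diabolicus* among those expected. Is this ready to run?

Review: The census is taken after a mixture has been copied. Copying favours some sequences, and favours them again in every replicate. Libraries of very strong bacterial promoters mislead similarly: most variants can vanish during cloning, yet the survivors look like a plausible sample.

Here the filter is extraction and PCR, and it could make a minor colonist look prominent. With hsp60, *V. vulnificus* and *V. cholerae* tend to read high, a tenth of cells giving nearly a quarter of reads. Both carry the gene on each chromosome, which may contribute alongside primer affinity. I suspect the same in biofilm. Please process an even mixture of counted cells identically, divide field shares by each species' read-to-cell ratio, and rescale to 100%. Confirm that this correction recovers uneven mixtures.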